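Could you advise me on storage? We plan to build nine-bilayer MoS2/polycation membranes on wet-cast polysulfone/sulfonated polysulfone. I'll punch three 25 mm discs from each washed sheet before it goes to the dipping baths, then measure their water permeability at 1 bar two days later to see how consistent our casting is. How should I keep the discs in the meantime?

With membranes from a coating project, I first ask whether anything laid on the surface must survive a soak. Water can loosen a deposit that seemed secure when it was made, so that the later test describes a partly uncovered surface. Fresh MoS2 multilayers can leave this support as a brown film unless they are dried for about ten minutes at 60 °C before immersion.

For that to happen, there has to be a deposit, and your discs are punched before any dipping. They have nothing to shed, and drying would only cost them permeability. Put them straight into clean deionised water in closed, labelled jars, and keep them submerged. On the test day, mount them wet, let the flow settle, and divide the collected volume by area, time and pressure.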